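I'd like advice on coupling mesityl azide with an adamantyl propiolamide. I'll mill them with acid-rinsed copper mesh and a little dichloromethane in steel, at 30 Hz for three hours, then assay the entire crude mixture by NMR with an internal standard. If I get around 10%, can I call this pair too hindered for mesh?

Purification losses would be the usual suspect, but your crude assay excludes them.

You would, however, be inferring a limit from one early look at something likely to be slow, when delay and incapacity give the same reading. Brain slices from normal mice can seem unharmed by prions for this reason, if examined on a timetable suited to faster-degenerating tissue. Your crowded pair may likewise be unfinished, and you'd wrongly exclude it.

A brief, additive-free run can badly undersell mesh. Sodium ascorbate can roughly triple the early yield despite the copper being metallic, possibly by supplying Cu(I) from surface oxides, and longer milling adds much more. The evidence covers few substrates, so try yours with and without one equivalent, assaying at three, six and eight hours and continuing while product accumulates.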